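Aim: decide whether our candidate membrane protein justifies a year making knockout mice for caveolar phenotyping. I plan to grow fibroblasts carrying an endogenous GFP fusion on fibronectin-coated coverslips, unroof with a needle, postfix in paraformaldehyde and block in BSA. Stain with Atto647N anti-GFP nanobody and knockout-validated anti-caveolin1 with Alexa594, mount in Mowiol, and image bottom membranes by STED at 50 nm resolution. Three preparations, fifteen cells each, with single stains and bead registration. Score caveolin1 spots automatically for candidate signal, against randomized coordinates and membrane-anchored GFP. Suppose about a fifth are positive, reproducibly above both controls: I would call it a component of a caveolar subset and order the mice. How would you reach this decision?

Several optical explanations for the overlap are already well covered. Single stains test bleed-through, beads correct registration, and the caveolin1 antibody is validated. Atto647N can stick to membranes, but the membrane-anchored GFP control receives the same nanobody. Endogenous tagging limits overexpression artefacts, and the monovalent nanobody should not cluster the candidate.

So the overlap is probably real, but must the candidate be on a caveola to produce it? Caveolae are roughly 100 nm across or less and the resolution is 50 nm, so signal from a structure touching one can fall within its scoring area. The obvious neighbours on an unroofed bottom membrane are clathrin-coated structures, which are abundant and often lie right beside caveolae. A protein gathered at their edges could mark the adjoining caveolae and leave the rest blank.

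That pattern could give a reproducible fifth. It could also exceed both controls, since randomised coordinates erase the adjacency and uniform membrane GFP never had it. A true subset component could give the same percentage, so more cells would not separate the two, and another caveolar marker would have the same neighbours. The risk is a year spent looking for caveolar defects in mice lacking a clathrin-associated protein.

I would hold the order and label clathrin heavy chain with Alexa488 alongside the candidate and caveolin1. I would then rescore each caveola by its distance from the nearest clathrin edge, trying cutoffs around 100–150 nm, and order only if enrichment over the controls persists well away from clathrin.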